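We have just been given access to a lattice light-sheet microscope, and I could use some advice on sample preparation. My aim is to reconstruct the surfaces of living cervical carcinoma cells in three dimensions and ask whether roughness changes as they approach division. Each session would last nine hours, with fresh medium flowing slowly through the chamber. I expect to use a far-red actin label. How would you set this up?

Your reconstructions will be built from light emitted by a probe bound to the actin cortex, the layer that controls cell shape. A probe that disturbs that layer changes the surface itself, however gentle the illumination. SiR-actin does this in live HeLa cells, producing blebs and bright aggregates within six hours even at 100 nM. With verapamil they appear as early as one hour, in non-dividing cells too. Assume that it would add false roughness in your line.

Plan around SiR-XActin, which in HeLa cells labels more evenly, largely avoids these artefacts and has no significant effect on division timing. Add it to the culture medium at 1 µM, with no verapamil, and return the cells to the incubator for about two hours. Mount them without a wash, and use the laser line nearest 652 nm. Your flow system counts as a medium replacement, so fill both the chamber and its reservoir with medium containing 1 µM SiR-XActin for the whole nine hours.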